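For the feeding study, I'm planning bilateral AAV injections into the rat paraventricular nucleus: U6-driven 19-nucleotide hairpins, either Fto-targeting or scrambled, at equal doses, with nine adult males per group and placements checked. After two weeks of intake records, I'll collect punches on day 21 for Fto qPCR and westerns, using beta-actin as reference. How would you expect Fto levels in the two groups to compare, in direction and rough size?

Three weeks is long enough for AAV to express well in hypothalamic neurons and for existing Fto message and protein to turn over. An effective hairpin might remove roughly 70 to 80% of the message in well-transduced cells, but a punch also contains untransduced neurons, glia and neighbouring tissue, so the measured drop will be smaller.

Could the scrambled hairpin move the baseline? It has no designed match to Fto, so it would need a chance seed interaction or a general response to the vector or hairpin load. A seed effect on this particular transcript is unlikely and would usually be modest. General effects should be largely shared, since both groups receive the same promoter and dose. Neither is likely to rival direct cleavage of the message, so scrambled is the right comparison.

With good placements, I'd expect Fto relative to beta-actin to be clearly lower in the targeting group, by roughly 40 to 60% for mRNA, with a similar or somewhat smaller fall in protein.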